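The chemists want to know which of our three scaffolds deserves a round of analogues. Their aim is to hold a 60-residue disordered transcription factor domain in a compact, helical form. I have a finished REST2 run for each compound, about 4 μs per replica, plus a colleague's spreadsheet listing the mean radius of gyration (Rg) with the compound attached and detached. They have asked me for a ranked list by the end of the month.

Sorting that spreadsheet by attached minus detached could put a compound first merely because its detached frames are unusually extended. Such frames can sit about 1 Å above the protein simulated alone, even after convergence checks pass, and the offset need not be equal across compounds. I could be ranking errors in the baseline. I could also discard a scaffold that enriches compact helices without changing mean size.

The first job, then, is a ligand-free (apo) run of about 4 μs per replica with the same force field, box and temperature ladder. One reference will serve all three, provided their settings agree. Without it, I can't rank their effects.

Next I'll relabel the unscaled replicas consistently, with bound meaning any protein–ligand heavy-atom distance below 6 Å. For each scaffold I'll tabulate Rg(bound) − Rg(apo), combining blocking errors in quadrature and marking anything within error as no detectable change. All frames minus apo goes in another column, giving the net effect at the simulated concentration.

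Unbound minus apo gets a column too. Wherever it rivals the spreadsheet's gap, that gap says nothing reliable about compaction. I don't know how large it will be for this domain, and independent repeats would tell me whether it persists.

Then comes the property the chemists actually want. I'll compute Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, x being the RMSD from an ideal helix divided by 0.8 Å, and draw F = −RT ln P(Rg, Sα) for apo and each bound ensemble. My target state will have Sα above a line just past the main apo minimum, and Rg below a line enclosing the compact basin. The same lines apply to every compound.

I'll rank by the gain in that state's population over apo, then shift both lines to see whether the order holds. Scaffolds that errors can't separate will be tied. The list goes out labelled as a prediction from one force field, to be tested at the bench.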